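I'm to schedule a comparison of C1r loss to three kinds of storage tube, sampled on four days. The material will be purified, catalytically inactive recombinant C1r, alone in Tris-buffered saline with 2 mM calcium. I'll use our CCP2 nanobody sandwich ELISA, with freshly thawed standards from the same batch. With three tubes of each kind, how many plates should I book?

Self-digestion would be anyone's first worry with a stored protease, but this one is inactive.

I do pause at counting a protein through one region, in a buffer that favours complex formation. Bound neighbours can block a site and mimic loss. Certain antibodies attach to separate HIV envelope subunits yet miss the closed assembly, probably for that reason. Our nanobodies can likewise miss C1r in serum, probably because calcium holds it inside C1.

But building C1 takes C1q and C1s, and my tubes will contain neither. Calcium cannot assemble it from C1r alone, and samples and standards are the same material.

I'll keep our usual diluent. Nine tubes in duplicate take eighteen wells, plus sixteen for standards and blanks, so I'll book four plates, one per sampling day.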